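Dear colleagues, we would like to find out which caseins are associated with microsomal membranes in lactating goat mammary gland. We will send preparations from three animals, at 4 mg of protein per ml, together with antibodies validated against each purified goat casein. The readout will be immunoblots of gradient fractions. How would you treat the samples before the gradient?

Thank you for the details. Cross-reaction between caseins would be most people's first concern, but your validation deals with it.

Our concern is that purifying two things together cannot show that one is fixed to the other. Anything adjacent that escapes washing gets included. Selenite stuck to the outside of algae, for instance, survives saline rinses and is reported as intracellular. Casein left inside your vesicles could similarly be reported as bound.

In rat, carbonate at pH 11.2 leaves such luminal protein despite saponin, DTT and 1 M KCl, and some floats with the membranes. Saponin in a neutral buffer that dissociates micelles clears β-casein while retaining bound αs1-casein. We suspect a similar advantage in goat, but it needs testing.

We suggest 30 minutes at 4°C in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, alongside carbonate-treated and unpermeabilised aliquots. We would interpret the casein bands only where calnexin floats and essentially all the soluble protein disulfide isomerase is released.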